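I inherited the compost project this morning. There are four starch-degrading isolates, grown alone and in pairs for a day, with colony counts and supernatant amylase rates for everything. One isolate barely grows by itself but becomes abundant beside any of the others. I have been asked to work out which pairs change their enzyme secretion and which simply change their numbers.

My first impulse is to multiply solo activity per cell by the paired counts. But amylase can plateau with density. I could hugely overpredict the rescued isolate, then mistake the shortfall for suppression.

So I need monocultures spanning solo and paired densities, for the vigorous three as well, with starch and harvest time fixed. I can boost the weak grower with graded partner spent medium, starting around 1:40 to 1:10. A 30 kDa ultrafilter should remove amylases above 50 kDa. I must confirm inactive filtrates and one common curve across donors, since otherwise density alone cannot predict output. I also need blended supernatants to give additive rates.

Then I'll fit V(n) = un/(K + n), with plateau u and half-saturation density K, and compare it with a proportional fit. Summing at paired counts gives P, and summing at solo counts gives S. I'll report P − S for population change and observed minus P for apparent secretion change, both with propagated errors.

The plain sum of measured monocultures stays as my benchmark. It may predict just as well.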